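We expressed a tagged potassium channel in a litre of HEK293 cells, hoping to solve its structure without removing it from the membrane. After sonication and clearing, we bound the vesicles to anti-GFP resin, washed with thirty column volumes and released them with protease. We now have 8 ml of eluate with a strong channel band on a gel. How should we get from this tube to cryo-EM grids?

Start from what forms the image. Electrons cross the whole ice layer, so each particle image sums the channel, its membrane and everything above and below them.

Washing leaves some stray protein and fragments, and release adds protease. Such material probably raises the noise even when individually invisible, making alignment harder.

Now concentrate 8 ml to 30 µl. Everything the filter retains rises up to 270-fold, so the ratio of retained background to vesicles stays unchanged. Lowering that ratio requires a separation. Porous beads delay small material while excluding vesicles, so size exclusion works without fractionating the vesicles at all.

The procedure follows:

1. At 4 °C, concentrate to 0.5 ml in a 100 kDa filter and spin at 10,000g for 2 minutes.
2. Run a Superose 6 Increase 10/300 column in elution buffer.
3. Pool the void peak, typically at 8.5–9 ml, concentrate to about 30 µl and freeze immediately.

Contrast and distribution can improve greatly, although the evidence is limited and qualitative. Check against pre-column eluate at matched vesicle concentration and similar ice thickness.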